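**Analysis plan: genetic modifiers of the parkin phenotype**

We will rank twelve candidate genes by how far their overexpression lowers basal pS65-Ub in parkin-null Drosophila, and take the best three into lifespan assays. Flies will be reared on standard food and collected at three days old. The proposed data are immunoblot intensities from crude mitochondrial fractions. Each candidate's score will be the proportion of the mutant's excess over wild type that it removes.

Scores will be calculated from whole-fly lysates instead. Every score depends on the difference between unmodified nulls and wild type, which is large in lysate and slight at best in crude fractions. Dividing by so small a difference would leave the ranking dominated by noise. The mitochondria bearing the mark could be lost during fractionation, or they could be retained while the mark is removed.

For each replicate, 5–20 flies will be bead-beaten (1.4 mm ceramic, three 10-second bursts with cooling) in 180 µL of cold RIPA containing protease and phosphatase inhibitors. After 10 minutes on ice, extracts will be cleared twice at 21,000 × g, for 5 and 10 minutes. Each membrane will carry 30 µg per lane and include wild type, unmodified nulls and a Pink1-null specificity control.

Using intensities normalised to total protein, we will calculate suppression as (null − candidate) / (null − wild type).

Fraction data will be admitted only if split batches, blotted together at equal loading and exposure, show that enrichment retains the null's excess. The three highest lysate scores will determine which genes proceed to lifespan assays.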